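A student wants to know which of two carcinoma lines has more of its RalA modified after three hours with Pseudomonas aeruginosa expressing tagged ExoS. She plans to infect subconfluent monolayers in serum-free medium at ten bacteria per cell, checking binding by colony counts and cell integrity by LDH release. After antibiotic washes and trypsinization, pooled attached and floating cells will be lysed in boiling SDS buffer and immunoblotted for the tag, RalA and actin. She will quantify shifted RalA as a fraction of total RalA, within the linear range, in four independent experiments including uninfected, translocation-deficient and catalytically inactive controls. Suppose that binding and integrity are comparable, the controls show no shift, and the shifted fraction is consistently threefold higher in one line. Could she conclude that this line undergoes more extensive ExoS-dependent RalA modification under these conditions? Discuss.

The shifted fraction reflects how much RalA was modified before the enzyme was stopped, so the first question is whether modification could continue during harvesting. ExoS is a fast enzyme, and a mild lysate would bring it together with NAD, its 14-3-3 cofactor and previously inaccessible substrate. Boiling SDS ends that activity within roughly seconds. Toxin already inside cells can keep working during washing and trypsinization, but roughly ten minutes is small beside three hours. Even allowing for a delivery lag, a few minutes of difference in detachment is unlikely to produce a threefold gap.

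Bacterial growth also deserves attention. With doubling times of roughly 40 to 60 minutes, ten bacteria per cell could become around a hundred. Both lines nevertheless begin with the same dose and medium, and binding is comparable. Damaged cells could lose NAD or leak protein, but similar LDH release argues against unequal damage. Pooling floating and attached cells prevents selective loss of the most intoxicated, rounded ones.

Saturation could occur in either the reaction or the blot. If accessible RalA were nearly used up in the more responsive line, the measured ratio would understate the difference in rate, while still describing the extent at three hours. Quantification within the linear range handles the blot. Different RalA abundance could mean that a higher fraction is not a greater number of molecules, but the question concerns the share of each line's own pool. The absence of a shift with translocation-deficient and inactive strains ties the change to delivered, active ExoS. Tag signal may include bacterial toxin, but the conclusion does not depend on it.

None of these risks is likely to explain the result, so she should proceed as planned. She could conclude with good confidence that a larger proportion of RalA undergoes ExoS-dependent modification in that line under these conditions. Whether this reflects delivery, cofactor supply or turnover remains a separate question.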